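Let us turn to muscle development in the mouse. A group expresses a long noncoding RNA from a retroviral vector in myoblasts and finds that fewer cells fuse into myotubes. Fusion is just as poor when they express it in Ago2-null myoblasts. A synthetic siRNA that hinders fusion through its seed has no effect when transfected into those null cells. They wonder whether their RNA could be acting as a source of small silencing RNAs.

Give these myoblasts positive controls that arrive by the same retroviral route. You need at least two shRNAs known to act through their seeds in mouse cells, plus a scrambled one. Select and differentiate them on the long RNA's schedule, check expression, and compare each construct with its negative control separately in normal and null cells.

The synthetic siRNA cannot do this job. Cells lacking Ago2 may lose their response to a transfected duplex yet keep responding to expressed hairpins, possibly because the remaining Argonautes can repress without slicing. That observation rests on a few RNAs in a human cell background, and findings elsewhere are mixed. Keep the siRNA in the experiment to find out whether myoblasts behave that way.

Suppose the hairpins lose their effect in null cells while the long RNA still blocks fusion. Now you have an argument against RNA interference. If the hairpins keep working, you have shown only that Ago2 is unnecessary here, and the mechanism stays open. Your next move is to remove more Argonautes, repeat the controls and measure Ago4.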